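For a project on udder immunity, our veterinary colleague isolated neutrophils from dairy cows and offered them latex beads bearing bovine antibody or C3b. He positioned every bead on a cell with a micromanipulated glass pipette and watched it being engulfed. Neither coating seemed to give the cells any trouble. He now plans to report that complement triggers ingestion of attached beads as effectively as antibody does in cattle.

That report could credit complement with uptake encouraged by the handling. Pipette delivery can make C3b resemble IgG even when it performs worse in suspension. Whether cattle share this gap needs testing.

Mix cells freely with fluorescent beads at matched coating densities, keeping uptake below its plateau. Chill, then measure background-subtracted mean fluorescence across all neutrophils with an external quencher (Q) and without (U). Using the quenched-to-unquenched ratio of free beads, r, compare the internalized fraction, (Q/U − r)/(1 − r), within each cow. His pipette observations remain useful for mechanics.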